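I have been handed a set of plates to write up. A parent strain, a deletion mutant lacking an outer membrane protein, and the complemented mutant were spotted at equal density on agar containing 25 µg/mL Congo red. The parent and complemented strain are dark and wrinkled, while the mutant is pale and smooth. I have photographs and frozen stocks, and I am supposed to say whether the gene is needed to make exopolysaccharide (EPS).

What else could make that spot pale? The missing protein belongs to the envelope, and Congo red at this routine concentration can inhibit cells whose envelope is compromised. Less growth would leave less to stain, even with normal EPS. Equal inocula tell me only how the spots began. The rescue cannot settle it either, since restoring the gene would also restore dye resistance.

I will first respot all three strains, plus a known EPS-deficient control, on matched plates with and without dye, recording growth separately from color.

The counts matter more, because a dense spot can hide heavy losses. I will plate tenfold dilutions in triplicate on 1.5% agar with and without Congo red. Each strain's plating efficiency is its colony-forming units per mL with dye divided by those without. The parent's efficiency divided by the mutant's gives me fold sensitivity.

I also need an independent view of EPS, so I will pour separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Those are Myxococcus xanthus starting conditions and may need adjusting. The strains must grow comparably and the negative control must stain poorly. If either dye inhibits growth, I will use less.

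Should the mutant prove sensitive, I will try several barrier probes, comparing vancomycin and rifampin with ampicillin. Extra susceptibility to only the bulky or hydrophobic drugs would support a leaky outer membrane.

Then I can choose my wording. Lower survival with normal alternative stains means Congo red sensitivity with no detectable EPS defect, allowing that plates miss modest changes. Comparable growth with several weak stains means reduced EPS. I might find both defects. There is little evidence on how often toxicity misleads this assay, so my own counts must decide. For today, I can write only that the spot is pale and smooth.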